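Acceptance criteria in patch clamping are there to ensure that a current comes from the channel claimed. I've been reading that for small immune-suppressing cells taken from tumours, the usual demands on amplitude and reversal voltage would probably reject valid proton currents, which are tiny and easily distorted by leak.

Organoid counting goes wrong comparably. Mammary progenitors that make small clones leave wells looking empty, and only replating shows that they were there. In both cases, a definition fitted to the obvious examples shuts out a whole class of real ones.

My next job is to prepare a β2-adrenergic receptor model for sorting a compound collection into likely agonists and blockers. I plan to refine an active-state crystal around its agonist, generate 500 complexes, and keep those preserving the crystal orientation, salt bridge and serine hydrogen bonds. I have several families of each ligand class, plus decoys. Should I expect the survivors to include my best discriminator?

My definition of a good model is fitted to one obvious example too. The complexes that break it are my small currents and empty wells, and I would never learn what they could do. I might blame docking for poor discrimination after discarding the pocket that offered it.

So I can't count on the survivors. Near-native models can screen worse than the crystal, and a flipped pose or missing contact can accompany the best one, probably because only the emptied pocket is used. I can't predict which will separate these ligands.

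I'll instead keep about 25 by combined docking and protein-quality scores, cluster their interaction fingerprints from a Jaccard cutoff of 0.6, and take each cluster's best, singletons included. For those and the crystal, I'll measure agonist recovery against decoys and separately against blockers, then confirm on held-out ligands.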